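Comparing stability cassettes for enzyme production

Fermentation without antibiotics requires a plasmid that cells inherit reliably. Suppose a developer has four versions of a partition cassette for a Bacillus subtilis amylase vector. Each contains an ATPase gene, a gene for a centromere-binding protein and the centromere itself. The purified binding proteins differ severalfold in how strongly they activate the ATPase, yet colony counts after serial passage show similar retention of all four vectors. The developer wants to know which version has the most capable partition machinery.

These counts cannot establish a ranking, because genes expressed next to their centromere can maintain a plasmid despite considerable impairment. Making the promoter constitutive does not reliably expose the weakness. The informative change is to move the genes.

Clone each complete operon into a compatible low-copy Bacillus vector. Pair it with a test plasmid that has the centromere but no partition genes or killing system. Using empty vector as the unstable reference, adjust expression until the wild-type operon gives full stability. Then passage all strains, selecting only for the supply vector. From the fraction F retaining the test plasmid over n generations, calculate L = 1 − (Fₙ/F₀)^(1/n) and divide by the wild-type value.

A difference of a few fold may widen to hundreds of fold. This expectation rests on a few mini-F alleles, so verify it in Bacillus by reporting both arrangements. Before crediting ATPase activation, confirm comparable protein levels and copy numbers, and intact DNA binding, partner binding and self-association. Use the separated arrangement to rank the proteins and the intact cassette to judge production losses.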